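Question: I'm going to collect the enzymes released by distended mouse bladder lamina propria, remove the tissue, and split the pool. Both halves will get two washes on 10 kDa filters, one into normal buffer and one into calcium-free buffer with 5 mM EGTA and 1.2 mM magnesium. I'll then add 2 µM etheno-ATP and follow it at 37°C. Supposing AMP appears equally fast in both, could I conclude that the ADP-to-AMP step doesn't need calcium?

Best answer: Activity lost on the filter is the obvious objection, but both halves get the same spins, so it shouldn't bias the comparison.

The weak point is that you would be judging one step in a chain while feeding only the top. When several enzymes share a tube, a single change can push their reactions in different directions, and a product with two possible sources can keep arriving after one has shut down.

Your AMP could come through ADP or directly from ATP, by ENPP cleavage. An unchanged AMP curve could therefore lead you to call a step calcium-independent when it has actually stopped.

That can happen in this preparation. With EGTA and magnesium, ATP hydrolysis can speed up while ADP hydrolysis is blocked, so ADP builds up even though AMP formation from ATP looks normal. You wouldn't guess it from the prominent NTPDase1, which accepts either ion. The bypass is only a proposed explanation, and findings differ between labs, so check your own pool.

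Add separate reactions with 2 µM etheno-ADP in both buffers, along with enzyme-free substrate. Sample every two minutes for ten minutes, then less often up to an hour, quenching in cold pH 4 buffer. Express each HPLC peak as a percentage of total etheno-purines and compare whole curves. If AMP forms from ATP but not from supplied ADP, repeat the ATP reaction with an ENPP inhibitor.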